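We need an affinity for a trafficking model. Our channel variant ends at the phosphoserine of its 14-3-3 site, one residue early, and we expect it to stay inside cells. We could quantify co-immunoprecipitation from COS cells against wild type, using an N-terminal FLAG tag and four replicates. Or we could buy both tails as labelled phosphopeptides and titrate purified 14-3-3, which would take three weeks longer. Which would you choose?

You might fear that truncation would spoil antibody capture, but your tag is at the other end.

The harder issue is assigning one mutation's entire effect to one property. A stretch of protein often meets several needs, and an edit aimed at one can undermine the rest. For example, taking the lysines out of GFP to prevent its tagging for destruction in yeast also leaves less of it, possibly because it folds badly.

Your missing residue helps to get the serine phosphorylated, and then helps to hold 14-3-3. With partner in excess at concentration P, occupancy is roughly f × P/(Kd + P), where f is the phosphorylated fraction. Co-immunoprecipitation would disguise a fall in f as a rise in Kd, and your model's value could be tenfold too high or worse.

Buy the peptides. A deletion like yours can appear dead in cells while its phosphopeptide is weakened only 3- to 23-fold, still binding better than a related native tail that functions. Use that multiple of the parent's Kd provisionally, then fit titrations of 10 nM peptide with up to 100 µM protein. Measure f on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls, and enter it in the model as its own parameter.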